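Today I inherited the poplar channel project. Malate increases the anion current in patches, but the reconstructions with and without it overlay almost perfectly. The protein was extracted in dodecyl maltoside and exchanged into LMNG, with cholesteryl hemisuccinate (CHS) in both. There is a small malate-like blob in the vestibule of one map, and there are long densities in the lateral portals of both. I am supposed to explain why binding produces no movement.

I am not yet convinced that malate reached the sites that matter. The vestibule blob cannot tell me what occupies the arginines near the portals. CHS carries a carboxylate too, and its sterol could anchor it right there. With micelles enriching it around the protein, both maps might show the same CHS-bound, lipid-blocked state.

I will trace those long densities toward the arginines first. The real test, though, is to repeat the purification with CHS left out of every buffer, including extraction. Everything else stays fixed. I need both malate and ligand-free grids, or I will confuse adding malate with removing CHS.

For processing, I will mask the pore and portals, drop symmetry, and give old and new data equal effort. Unplugged particles could be a minority with almost unchanged backbones, so I must compare what fills the pore. Leftover chains of 16–18 carbons would suggest phospholipid, since LMNG tails have about ten.

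This idea rests on one channel. If nothing changes, bilayers and voltage come next. For now I will write, "No malate-dependent change was detected in the presence of CHS."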